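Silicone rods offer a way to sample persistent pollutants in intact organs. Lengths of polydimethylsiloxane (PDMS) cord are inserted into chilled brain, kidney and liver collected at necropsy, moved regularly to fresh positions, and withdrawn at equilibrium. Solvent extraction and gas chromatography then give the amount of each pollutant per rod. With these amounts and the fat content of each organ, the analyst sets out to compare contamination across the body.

Weigh every rod on a microbalance before exposure and again, wiped, rinsed and dried, before extraction. Absorbed lipid carries extra pollutant, so amount divided by mass overstates the polymer concentration. Use C = A / [m(1 + Kf)], where A is the blank-corrected amount, m the initial mass, f that rod's fractional gain, and K the compound's lipid/PDMS partition coefficient (roughly 23 if unknown).

Expect gains to differ twofold or more between organs, without following fat content. Brain may give about 0.3% and the leaner kidney 0.6%. Evidence for these sizes is thin, so check them with replicate rods.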